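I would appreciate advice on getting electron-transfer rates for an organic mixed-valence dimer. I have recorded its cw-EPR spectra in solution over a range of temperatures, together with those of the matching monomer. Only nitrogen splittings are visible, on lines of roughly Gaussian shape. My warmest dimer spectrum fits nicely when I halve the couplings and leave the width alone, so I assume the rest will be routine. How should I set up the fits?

Start by finding out what those Gaussian lines contain. They probably hide proton couplings, which narrow under hopping and can offset the broadening from a finite rate. Your warm fit could thus succeed well short of the fast limit, while nitrogen-only exchange fits go wrong.

1. Run frozen-solution proton ENDOR on the dimer and a monomer that includes the linker, and check that they agree.
2. Simulate the ENDOR to test DFT couplings, adjusting the division of spin between core and linker if needed.
3. Add the largest isotropic proton couplings to your exchange model, each active only while its site holds the spin.
4. Redetermine the monomer's residual width at each temperature with this model and negligible exchange. Keeping your present width would include the protons twice.
5. Lock those widths and fit the dimer's rate alone.

Check the near-infrared bands to confirm that hopping is the right description, and drop temperatures where a comparable delocalized dimer shows tumbling broadening. This approach has had limited testing, so repeat the analysis without protons to see how far your rates shift.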